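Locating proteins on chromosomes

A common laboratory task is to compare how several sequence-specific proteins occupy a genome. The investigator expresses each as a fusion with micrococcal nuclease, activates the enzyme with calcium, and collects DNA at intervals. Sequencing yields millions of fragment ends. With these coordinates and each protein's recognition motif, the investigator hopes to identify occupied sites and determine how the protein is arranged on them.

Fragment ends arise where the tethered enzyme meets accessible DNA. Its range depends on the linker, the position of the tagged terminus and any flexible tail. Reducing a linker from about 33 residues to 8 therefore need not focus cleavage, and may extinguish it, presumably when the terminus lies far from DNA.

For a shared cassette, place about 33 mostly hydrophilic residues, including 3×FLAG, between protein and enzyme. To obtain directional cuts, tag the end nearest DNA. These guidelines derive from limited yeast work, so verify each fusion's enrichment at known sites.

Determine sites and orientation after roughly 30 seconds of digestion. Poor-motif peaks emerging later may reflect nearby nonspecific cutting and require independent confirmation.

Orient strong motifs (p < 0.001) by strand and average ends per base over 100 bp. Scale by genome size divided by mapped fragments, and deduct a likewise scaled free nuclear nuclease profile. Cleavage on a single flank signals orientation, although an oriented protein can also cut on both.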